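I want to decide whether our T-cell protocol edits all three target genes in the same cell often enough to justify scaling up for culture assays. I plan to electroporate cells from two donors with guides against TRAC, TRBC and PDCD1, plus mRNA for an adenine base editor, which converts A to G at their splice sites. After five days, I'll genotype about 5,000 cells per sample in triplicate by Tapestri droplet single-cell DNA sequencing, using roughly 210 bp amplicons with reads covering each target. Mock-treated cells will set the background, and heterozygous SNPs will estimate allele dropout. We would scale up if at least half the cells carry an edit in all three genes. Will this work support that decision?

Will the genotype at day five represent the cells that would later be used? The editor arrives as mRNA, and both message and protein decay and are diluted over a few days. Meanwhile, repair and replication convert the inosine intermediate into a permanent G. Editing should therefore be essentially complete. Cells lacking their receptor might grow at a different rate, but the measurement already includes five days of that competition and describes what the protocol actually yields.

Could allele dropout mislead the count? A cell edited on both alleles still scores as edited if one is missed, so the main losses come from singly edited genes. If, for illustration, each edited allele were missed 5 percent of the time and all three genes had just one, about 86 percent of triple-edited cells would be recognized. That bias is conservative, and the heterozygous SNPs will estimate its size. Droplets holding two cells push the other way, but they create a false triple only when partly edited cells complement each other or a triple-edited cell masks its partner. At ordinary doublet rates, that shifts the result by a few points at most.

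Might the amplicons miss what the editor does? That would worry me with a nuclease, whose large deletions can remove primer sites. An adenine base editor nicks one strand and mostly makes substitutions, which reads covering each target will show directly. Mock-treated cells supply the false-call rate. An edit need not mean complete protein loss, but the stated threshold concerns edits occurring together, which is exactly what is measured.

Is the sample large enough? With 5,000 cells and a proportion near one half, the standard error is about 0.7 percentage points. Triplicates will show technical scatter, and two donors give a reasonable check for a decision about culture assays.

None of these concerns undermines the design, and I am confident that the work can support the scale-up decision. Run it as described.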